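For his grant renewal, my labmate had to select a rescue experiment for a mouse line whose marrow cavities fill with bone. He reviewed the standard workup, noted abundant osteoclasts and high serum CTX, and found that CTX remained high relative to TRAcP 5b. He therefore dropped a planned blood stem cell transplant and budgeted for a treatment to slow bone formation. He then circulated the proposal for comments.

He may have discarded the treatment most likely to work. Transplantation supplies new osteoclast precursors, so the choice depends on whether the existing cells are intrinsically faulty. His serum results cannot tell him. Mice with almost nonfunctional osteoclasts can have over twice the normal CTX, and poor TRAP secretion could keep his ratio high too.

I would ask him to raise osteoclasts with M-CSF and RANKL from the spleens of roughly six young mutants and six littermates. He should grow them on bone slices, measure pit area and medium CTX, and divide each by the osteoclast count in matching wells. Using mice as replicates, he can then compare the mutant/control confidence interval with a limit specified earlier from control variation.

An interval entirely under that limit establishes a resorption defect and supports restoring the transplant. One spanning it requires more animals. One above it indicates competent cells, but he would still need positive evidence, such as calcein labeling, before spending the budget on suppressing formation.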